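Dear colleague,

In retinal organoids lacking the tumor suppressor RB1, dividing cells light up for SNCG, a protein used to recognize ganglion neurons. Those neurons seem to be multiplying, although their share is falling. The stain is picking up cone precursors, which make the protein in this abnormal state.

Similarly, a genetic switch used to target the mouse thalamus faintly labels deep cortical neurons at birth. A week later that label has vanished, for unknown reasons. Ablating the targeted cells at birth depletes these cortical neurons too, probably directly. In both cases, a label trusted in one condition covers additional cells in another. That brings me to your schedule.

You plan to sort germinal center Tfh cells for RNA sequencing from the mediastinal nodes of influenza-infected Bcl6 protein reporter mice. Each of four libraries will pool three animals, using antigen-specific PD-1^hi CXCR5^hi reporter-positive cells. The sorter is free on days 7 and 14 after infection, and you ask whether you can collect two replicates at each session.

Your gate is the trusted label, and day 7, before germinal centers form, is the unfamiliar condition. Half your libraries could describe an earlier population, blurring the GC-Tfh profile and passing off differentiation as replicate noise. Cone precursors can be flagged by another lineage's marker, but your early cells are Tfh cells too, so you need to measure amounts.

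Early PD-1^hi CXCR5^hi cells can have no more Bcl6 than the intermediate PD-1+ CXCR5+ population, whereas the same gate is far brighter once centers mature. Results vary among laboratories, so run a pilot on both days. Keep the boundaries fixed, record mean reporter fluorescence in naive, intermediate and high cells, count germinal center B cells, and look for GL7+ IgD-negative areas in sections. Then collect all four replicates at a time when centers are present and the high gate clearly outshines the intermediate one, most likely day 14.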